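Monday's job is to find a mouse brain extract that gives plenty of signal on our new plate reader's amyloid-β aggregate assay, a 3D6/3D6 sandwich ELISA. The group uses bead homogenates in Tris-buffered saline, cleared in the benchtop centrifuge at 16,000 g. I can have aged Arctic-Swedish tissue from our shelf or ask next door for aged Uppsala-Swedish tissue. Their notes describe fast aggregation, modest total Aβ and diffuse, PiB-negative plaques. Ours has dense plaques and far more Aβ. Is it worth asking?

My first thought is to stay with ours, since fast-depositing peptide should end up in the pellet. But which pellet? A 16,000 g spin removes most dense cores and leaves quite large aggregates behind. Beads probably shake diffuse plaques into just such pieces. Next door's mice could have fewer small oligomers and less Aβ overall, yet give me more signal because their deposits come apart easily. At 100,000 g I would expect the order to flip and would keep our tissue. With loose plaques and this gentle spin, I should ask.

I cannot predict the size of the advantage. The evidence covers few lines at one age, and plaque dispersal is only the likely explanation, so I need a pilot.

First I will fix the preparation: identical bead settings, 1:5 in Tris-buffered saline, then one hour at 16,000 g and 4 °C. Published rankings help only if their buffer, spin and antibody pair resemble mine.

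I will note each supernatant's volume, split it, and take one part to 100,000 g. Dilution series of both will give the concentrations C16 and C100, and 1 − C100/C16 will tell me what share sediments. To choose the tissue, I will multiply the 16,000 g supernatant volume by the dilution factor that reaches our target signal. The larger product wins.

If much of the winner's signal sediments, I have a suspension. I must keep homogenisation constant, resist giving it another clearing spin, and mix as I dispense. I will compare the first and last aliquots, and fresh with thawed material. Long-term stability will need a separate check.

The box label will state the spin and antibody pair, with no claim about small oligomers. Anyone switching to mAb158 should retest the extract, since that antibody can stain diffuse deposits poorly while still recognising extracted aggregates.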